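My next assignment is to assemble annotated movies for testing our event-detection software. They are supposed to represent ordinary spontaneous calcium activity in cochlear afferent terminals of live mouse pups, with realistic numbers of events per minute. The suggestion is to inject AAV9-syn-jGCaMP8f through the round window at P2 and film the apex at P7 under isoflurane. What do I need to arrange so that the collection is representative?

I need different mice. Realistic event numbers amount to a baseline, and this viral route delivers about a tenth as many detected transients as transgenic GCaMP6. I shouldn't take that number too literally, since it compares separate lines, but it is far too large a gap to ignore. I'll request Snap25-GCaMP6s, with floxed GCaMP6f and NeuroD1-Cre as the alternative. My documentation must say that the annotations cover visible events, whose share of the true total is undetermined.

If the group wants viral movies included, I have some checks to do first. I'll plot each terminal's rate against its baseline brightness and against its noise, looking for low counts in dim or noisy terminals. Next I'll film a few viral and transgenic pups of the same age with identical settings. I'll analyse both sets twice, once with a 200 ms minimum event duration and once without.

If the rates agree, I can use the virus with that analysis, provided any extra events stand clearly above noise. Otherwise I might just be annotating false positives. If only dim terminals lag, I should try stronger labelling. If bright ones lag too, I need controls for the injection and the strain.

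Why would a newer sensor give me fewer events? The likeliest reason is that the virus expresses it weakly, so small transients disappear into the noise, but that has yet to be shown. Its faster signals might instead be lost to filtering and the duration rule. It is also possible that the surgery or genetic background lowers the activity itself, in which case no annotator could recover the difference.

I'll build the collection from transgenic pups and request the breeders today.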